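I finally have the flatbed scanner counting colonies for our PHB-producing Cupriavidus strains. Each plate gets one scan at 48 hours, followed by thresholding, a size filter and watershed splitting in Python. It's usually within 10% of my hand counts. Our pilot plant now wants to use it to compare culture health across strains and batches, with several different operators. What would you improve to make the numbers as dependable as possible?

I'd put most of the effort into standardizing sampling and plating, then check the 48-hour reading and the counter for bias between strains. Agreement within 10% is already good: a plate with 100 colonies carries about 10% sampling error by itself, and different operators can easily add more.

Write a short protocol fixing the sampling point, holding time, diluent, mixing, plated volume, agar depth and incubation temperature. Plate three dilutions in triplicate and use plates with roughly 30 to 250 colonies, lowering that ceiling if watershed splitting struggles. Give the scanner a positioning jig and a matte dark background, and save lossless images at a fixed resolution, such as 600 dpi, with automatic corrections off. Scan without lids to avoid condensation.

Cells stressed by their own product can form colonies days late, with delays that differ between strains, so a single scan can mistake slow recovery for poor survival. This may not apply to your PHB strains, so check each with early and late culture samples. Rescan daily for at least five days, until two days pass without new colonies, keeping plates from drying and including blanks for contamination. Keep 48 hours if counts have already leveled off. Otherwise, read once the slowest has plateaued, and report time to plateau separately.

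Next, validate on 20 to 30 plates per strain across the density range, hand counted by two people. Plot the differences against count, and inspect the overlays, since missed colonies and false detections can cancel out. PHB content changes colony opacity, while stressed cells form small colonies, so your threshold and size filter could penalize particular strains or batches.

Before handover, have every operator independently dilute and plate the same sample on three days, and rescan some plates after repositioning them. That separates operator variation from imaging variation and tells you the smallest difference worth acting on. Then lock the code and settings, save every raw image and overlay, and automatically flag crowded plates and disagreeing replicates. A control plated from single-use frozen aliquots in each session will reveal drift. Recheck the reading time for new strains or sampling stages.

Finally, agree on what culture health means. PHB granules raise both optical density and dry weight, so CFU per OD can make your best producer look sick. Report CFU per mL at matched process stages, with its uncertainty and the PHB content. Add median colony size at 48 hours from similarly crowded plates, which costs nothing and can flag stress before counts fall.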